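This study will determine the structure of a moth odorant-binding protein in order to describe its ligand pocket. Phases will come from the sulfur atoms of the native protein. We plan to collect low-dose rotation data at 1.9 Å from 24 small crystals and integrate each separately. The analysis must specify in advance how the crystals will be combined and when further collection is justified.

Each crystal contributes anomalous differences smaller than its noise, so usable signal emerges only through scaling and merging. That step can also lose it: for lightly damaged Ric-8A, largely default AIMLESS gives virtually no true sulfur sites, although phenix.scale_and_merge gives the great majority. We will therefore start by merging all 24 unmerged sets in phenix.scale_and_merge, however weak individually. As the advantage has yet to be shown for this protein, we will verify SHELXD sites by density modification. No crystal will be excluded, and no collection added, before that merge is assessed.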